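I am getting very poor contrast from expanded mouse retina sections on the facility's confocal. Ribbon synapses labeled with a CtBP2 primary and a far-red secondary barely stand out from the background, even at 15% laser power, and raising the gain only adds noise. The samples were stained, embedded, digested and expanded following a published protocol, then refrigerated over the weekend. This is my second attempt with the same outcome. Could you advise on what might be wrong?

My best bet is that the far-red dye is being destroyed during gelation. Alexa Fluor 647 and Cy5 survive radical polymerization very poorly, so if you used either, switch to a CF633 or ATTO 647N secondary, or Alexa Fluor 488 or 568 if a channel is free. Start at about 1:200 overnight. A weekend in the fridge is unlikely to be responsible.

The next possibility is label loss through poor anchoring or overdigestion. If your protocol uses acryloyl-X, make fresh stock in anhydrous DMSO and apply it at 0.1 mg/ml overnight, after the secondary. If signal still drops, try halving the digestion time. The initial staining could also be weak, which matters because fourfold expansion dilutes it 64-fold. Ribbons often stain better after brief fixation, around 15 to 30 minutes in 4% PFA, and two days in primary.

To distinguish these, image one section after staining, gelation and digestion at identical settings. Dim ribbons from the start implicate staining or microscope setup, a drop after gelation implicates the dye, and a drop after digestion beyond that expected from swelling implicates retention.

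Meanwhile, shrink an existing gel in PBS to concentrate the signal, and image it tissue side down with a water objective, the pinhole at 1.5 Airy units and line averaging. If new samples remain dim, use a protocol with heat and SDS denaturation and stain afterward, so the dye never encounters polymerization.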